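A microbiologist naturally assumes that an antimicrobial which barely diffuses will stay where it was made. Yet pour molten agar containing test bacteria over it, and inhibition can appear in distant streaks, probably because the pour moves it. An inactive neighbour may get the credit.

A surface chemist similarly trusts a carbon coating that was complete when checked. But enough ionic liquid can lift it, leaving droplets on the underlying support, whose behaviour is then attributed to carbon. Both people are relying on an arrangement that their own procedure may have disturbed.

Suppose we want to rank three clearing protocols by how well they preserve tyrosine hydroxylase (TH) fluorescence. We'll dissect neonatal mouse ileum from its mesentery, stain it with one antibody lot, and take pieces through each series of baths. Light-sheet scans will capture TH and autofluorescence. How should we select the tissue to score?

We are also putting a surface through treatments that it may not survive. Our coating is the outer muscle, and our support is the submucosa. When muscle peels, the myenteric plexus goes too, often with little to see. We could blame a protocol for quenching fluorescence that our forceps removed.

So first build a 3D surface model of every coded piece and search each side for missing muscle. Score only wall with both myenteric and submucosal plexuses complete, excluding mucosa and lumen. Keep TH visible while trimming off incoming mesenteric bundles, whose brightness would flatter any protocol. Then rank by TH per retained volume, correcting that volume for each protocol's shrinkage or swelling, which would otherwise concentrate or dilute the signal, and report the fraction excluded for each protocol separately.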